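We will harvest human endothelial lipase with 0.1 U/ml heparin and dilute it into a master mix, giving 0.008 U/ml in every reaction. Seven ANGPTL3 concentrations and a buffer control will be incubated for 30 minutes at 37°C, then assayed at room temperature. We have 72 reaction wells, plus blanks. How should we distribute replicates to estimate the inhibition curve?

The allocation depends on whether an additive carried into a warm incubation needs extra control arms. Unstable proteins decay while waiting, and an additive can skew comparisons if it changes that rate unequally between samples. At 1 U/ml, heparin shortens this lipase's half-life from around 25 minutes to 15 and also blocks ANGPTL3, so treated samples require their own baseline.

Here every well has the same 0.008 U/ml, a level that leaves ANGPTL3 inhibition unaltered. The ordinary buffer control already shares any background decay, so the wells can all go to replication.

1. Make three independent preparations as drafted.
2. Run all eight conditions in triplicate for each.
3. Calculate inhibition against each preparation's incubated buffer control.
4. Fit three curves and report the variation between them.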